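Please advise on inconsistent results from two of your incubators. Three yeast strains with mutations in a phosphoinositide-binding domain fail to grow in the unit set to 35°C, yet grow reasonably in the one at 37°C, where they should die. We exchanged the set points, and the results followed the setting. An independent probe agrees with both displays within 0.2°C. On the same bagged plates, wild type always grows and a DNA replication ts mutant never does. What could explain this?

Your checks clear the incubators, so the mutants probably do grow better at 37°C than at 35°C. Temperature sensitivity need not worsen steadily with heat. My best guess is that 37°C raises plasma membrane PI(4,5)P2 enough to help a weakened domain bind, if that is its ligand. Heat also induces chaperones and cell wall integrity signaling, which could compensate. Your results don't yet establish which mechanism applies.

First exclude suppressors, although they are unlikely in all three strains. Spot tenfold dilutions from fresh stocks at 25, 30, 33, 35, 37 and 38°C on one batch of medium, including cells recovered from 37°C. Even growth through the dilutions indicates a physiological effect, whereas scattered colonies suggest suppressors, particularly if they now grow at 35°C.

Next, overexpress Mss4, the kinase that makes PI(4,5)P2, at 35°C beside an empty-vector control. Even partial rescue would support lipid compensation without proving it, though some alleles may not respond.

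To test adaptation, give cells an hour or two at 37°C before moving them to 35°C, and look for extra divisions under the microscope, since protection may be brief. Rescue at 35°C by 1 M sorbitol would suggest a cell wall connection, while a GFP-tagged mutant domain would show whether membrane binding returns at 37°C.

Meanwhile, use 35°C as your restrictive temperature in either unit, and repeat the temperature series if you change the construct. If death at 37°C was reported elsewhere, compare that lab's construct, medium and strain background with yours.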